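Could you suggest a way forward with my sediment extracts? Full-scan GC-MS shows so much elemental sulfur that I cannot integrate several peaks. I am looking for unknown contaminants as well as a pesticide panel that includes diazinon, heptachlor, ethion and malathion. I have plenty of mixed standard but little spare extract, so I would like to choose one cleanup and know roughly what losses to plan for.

A quick answer would wrongly exclude copper, predicting heavy pesticide losses that belong to fine powder. Use 10–40 mesh granules, which should return about 85–90% of your four from solvent and are, overall, no harsher than tetrabutylammonium sulfite. Activate them with concentrated hydrochloric acid, then wash with ultrapure water, methanol and dichloromethane, three times each. Keep adding granules until fresh ones remain shiny, and refrigerate overnight. Performance in real matrices is unproven, so spend a little extract on a spike, subtract the native amounts, and check that the sulfur peak vanishes.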